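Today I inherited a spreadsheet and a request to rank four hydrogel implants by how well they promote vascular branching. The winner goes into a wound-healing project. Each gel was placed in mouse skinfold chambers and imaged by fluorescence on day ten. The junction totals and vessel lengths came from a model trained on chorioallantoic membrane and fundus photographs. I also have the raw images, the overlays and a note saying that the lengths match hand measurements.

Each junction total is a count of places where the model's lines meet, whether or not blood vessels meet there. On chamber images it may fill a single fat venule with a lattice and flag one fork several times. If a gel dilates vessels, I could end up choosing it for branching it never caused.

Does the note about lengths help me? It doesn't, because tiny cross-links barely add length, even when they inflate junctions as much as tenfold.

So I will go to the thickest vessels under each gel before ranking anything. I will fix a rule for capillaries, mark the real forks on the raw images, and include a fine-vessel area for contrast. Then I will zoom in on the overlays, looking for loops, parallel tracks and stacked markers, and compute automated/manual for the same areas, gel by gel.

If false junctions are frequent or uneven across gels, I will rank from hand counts, at about twelve minutes an image. I can't just divide by ten, since that figure is thinly supported and the error can vary between images.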